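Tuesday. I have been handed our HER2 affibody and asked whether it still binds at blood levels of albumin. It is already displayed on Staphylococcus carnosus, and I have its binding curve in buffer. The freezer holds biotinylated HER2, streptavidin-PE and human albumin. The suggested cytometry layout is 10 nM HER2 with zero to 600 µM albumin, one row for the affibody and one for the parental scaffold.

What would no competition look like? Possibly an upward slope, since this much albumin can brighten binders while non-binders stay at background. My parental row would miss that, and a flat affibody curve might hide lost binding.

I need another row, covering every albumin concentration, with an unrelated HER2 binder that does not bind albumin. After correcting for background and display, I will scale each binder to its albumin-free value. Rising together means retained binding, whereas lagging behind suggests competition. Evidence for the brightening is thin, so that row must show me its size here.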